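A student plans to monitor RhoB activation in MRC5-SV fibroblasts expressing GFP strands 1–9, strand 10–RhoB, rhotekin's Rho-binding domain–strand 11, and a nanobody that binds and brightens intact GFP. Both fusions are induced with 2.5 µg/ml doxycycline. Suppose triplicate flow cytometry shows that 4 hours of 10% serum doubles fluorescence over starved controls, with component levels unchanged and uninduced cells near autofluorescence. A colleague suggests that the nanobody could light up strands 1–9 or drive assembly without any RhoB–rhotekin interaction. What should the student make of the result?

The colleague's first suggestion requires strands 1–9 to fluoresce with only the nanobody's help. That fragment lacks part of the barrel, including the glutamate on strand 11 that promotes chromophore maturation, and a nanobody binding the outside cannot supply it. The uninduced cells also test this directly, since they contain strands 1–9 and the nanobody yet remain near autofluorescence. Any such signal is far too small to explain the result.

Forced assembly is a separate question, because uninduced cells lack the two small strands. The nanobody could conceivably stabilise complexes formed by chance encounters, but it has no evident means of recruiting both separate fusions. Moreover, with component levels unchanged, this background should be similar in starved and stimulated cells, where it would shrink the fold change. To produce the doubling, serum would have to increase nonspecific assembly or brightening at least twofold without changing the amount of any component. That is much less likely than serum stimulating Rho exchange factors, as it is well known to do. A rhotekin domain unable to bind Rho would measure this background if its size were needed.

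The remaining consideration is that assembled GFP is essentially irreversible and takes time to mature. Fluorescence at four hours therefore reflects accumulated interactions, including those formed before serum was added. This affects the meaning of the magnitude, but gives no reason to doubt the direction.

The student should read the result as good evidence that serum increases the binding of tagged RhoB to the rhotekin domain, consistent with RhoB activation, with the nanobody amplifying the signal from assembled GFP. It should be reported as a twofold rise in accumulated reporter fluorescence over four hours, which need not equal a twofold rise in RhoB-GTP at any one moment.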